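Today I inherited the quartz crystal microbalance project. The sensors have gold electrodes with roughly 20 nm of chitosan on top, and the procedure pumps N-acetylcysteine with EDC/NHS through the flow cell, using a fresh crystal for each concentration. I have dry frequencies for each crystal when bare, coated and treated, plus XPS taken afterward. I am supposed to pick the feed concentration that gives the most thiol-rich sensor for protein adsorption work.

My instinct is to sort by sulfur, but these electrodes bind thiols, and the chitosan is only lying on them. A strong feed could trade polymer for thiol and look like the winner. A flow cell doesn't change that chemistry. The exchange is an inference, so I need to look for loss myself.

For a rigid dry layer, mass is proportional to the frequency drop. I'll calculate retention as (bare − treated)/(bare − coated), and run buffer-only and EDC/NHS-only crystals for comparison, keeping every feed near pH 6.5. Retention below the buffer crystal means lost film. Added adducts could hide some loss, so I also want ellipsometric thickness and the Au 4f percentage.

Any crystal that is thinner and shows more gold is out. I won't wait for thiolate at 162 eV, which lags behind those signs, although seeing it also rules a crystal out.

Only then will I scale total sulfur by its 164 eV share and pick the weakest feed on the plateau. Last, I'll recheck film and thiol after prolonged buffer flow.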